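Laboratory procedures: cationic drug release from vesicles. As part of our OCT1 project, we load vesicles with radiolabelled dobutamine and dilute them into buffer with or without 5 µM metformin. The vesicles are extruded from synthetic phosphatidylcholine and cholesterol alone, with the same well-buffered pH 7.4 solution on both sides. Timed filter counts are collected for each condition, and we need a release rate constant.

Use the standard passive-release analysis. In membranes containing OCT1, a second substrate can slow probe export markedly even far below its uptake Km. These vesicles contain only lipid, so there is no transporter for metformin to inhibit or stimulate. Expect the two curves to overlap.

1. Subtract counts from filters exposed to free label alone, because filter binding would otherwise look like retained drug.
2. Divide each corrected count by its time-zero value, so that preparations with different loading can be compared.
3. Fit F(t) = B + (1 − B) × exp(−k × t), where F is the fraction retained and B is the final plateau. The plateau allows for label that stays associated with vesicles at equilibrium.
4. Examine the residuals, since a mixture of vesicle sizes can produce more than one release phase.
5. Report k with its uncertainty for each condition, and give the half-time as 0.693/k.
6. Record temperature, pH, lipid composition and vesicle diameter, because each affects passive release.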